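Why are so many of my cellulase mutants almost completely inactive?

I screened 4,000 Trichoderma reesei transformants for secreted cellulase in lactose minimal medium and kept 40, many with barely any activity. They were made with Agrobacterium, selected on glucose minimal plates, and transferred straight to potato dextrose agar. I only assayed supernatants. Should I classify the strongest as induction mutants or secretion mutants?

Most people would start by measuring cellulase transcripts, assuming that minimal selection had removed nutritional mutants. However, a starving culture can also make little transcript, and selection plates can let auxotrophs through. Bacteria and untransformed hyphae may feed them, although that mechanism is not established.

Your screen then concentrates them. Their share of hits is f × p / h, where f is their frequency in the collection, p is their chance of scoring, and h is the hit rate. Your h is 1%, and p is nearly one without the required nutrient. If f were just 0.2%, they would make up a fifth of your hits.

To find the real number, make bacteria-free single-spore cultures on rich agar. Spot equal numbers of washed spores on rich, glucose minimal and lactose minimal plates, keeping strains apart and including the parent. Score diameter and density after about a week. Weakness everywhere suggests a general defect, and failure only on lactose suggests a utilization defect. Good growth only on rich agar calls for rescue tests with amino acids, vitamins and nucleobases. Check whether rescue restores both biomass and cellulase before studying induction or secretion.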